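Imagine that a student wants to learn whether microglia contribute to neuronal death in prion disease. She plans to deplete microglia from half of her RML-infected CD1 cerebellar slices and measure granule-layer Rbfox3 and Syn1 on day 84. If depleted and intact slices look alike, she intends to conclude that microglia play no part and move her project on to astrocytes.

**1. Would matching results on day 84 justify changing her project?**

They would not. Although prion load has plateaued by about day 77, infection causes no detectable marker loss until roughly day 140. The delay presumably arises because prions multiply at their live-mouse rate and degeneration lags the plateau by weeks. She would be asking whether depletion lessens a loss she cannot yet see.

**2. Could glial staining tell her when to harvest?**

It gives no advance notice. Iba1 increases only after the neuronal markers decline, and Gfap does not respond to infection.

**3. What should she do before drawing a conclusion about microglia?**

She should pilot two preparations at her own titrated dose, with infected slices, age-matched slices given uninfected homogenate, and infected slices given a known anti-prion agent. Staining on days 84, 112, 140 and 168 will test for onset and rescue. Days 140–168 may then suit the depletion experiment, with day 168 primary and uninfected controls for both depleted and intact tissue. She should judge the role of microglia only where intact infected slices have lost signal against their controls.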